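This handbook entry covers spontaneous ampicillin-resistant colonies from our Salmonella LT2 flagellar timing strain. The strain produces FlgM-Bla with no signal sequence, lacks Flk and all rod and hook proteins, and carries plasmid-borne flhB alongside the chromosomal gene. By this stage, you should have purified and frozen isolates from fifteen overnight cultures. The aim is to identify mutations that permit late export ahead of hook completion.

1. Remove fliP from a copy of each isolate and retest resistance, because growth alone does not establish flagellar export.
2. Check secY in those still growing. With flhB covered, perhaps half of all isolates are prl mutants, which leak unmodified reporter through Sec. This estimate is rough, so keep a tally.
3. Read the fliQ, fliP and fliR sequences of the remainder, since searching only regulators overlooks partly disabled pores.
4. Confirm that pore candidates need fliK. Do not infer a longer structure, because these pores let FliK act without one.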